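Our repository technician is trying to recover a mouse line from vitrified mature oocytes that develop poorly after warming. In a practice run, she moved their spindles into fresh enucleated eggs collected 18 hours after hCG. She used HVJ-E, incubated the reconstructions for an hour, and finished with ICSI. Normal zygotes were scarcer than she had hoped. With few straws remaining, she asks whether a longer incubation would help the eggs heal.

Extending the incubation could make matters worse. Fresh recipients of this age are easily activated, and pipetting and HVJ-E fusion can be enough to set them off. An egg that seems to be healing may already be separating its chromatids without a sperm.

She should instead have the warmed spindle donors ready and begin with ICSI of a few intact fresh eggs, avoiding their spindles. These go immediately into cytochalasin B at 1.2 µg/mL for 5–10 minutes and are then enucleated. She should touch half of each donor karyoplast to HVJ-E for 40–60 seconds, insert it beneath the zona and maintain contact for 3–5 minutes. Careful washing matters because lingering cytochalasin can trap the second polar body's chromosomes inside.

The aim is for the share of reconstructions with two pronuclei and a second polar body to approach her ICSI-only rate. Success with this order is uneven across laboratories, and it will not repair freezing damage. Before opening valuable straws, she should compare the orders on expendable vitrified stock, using recipients of the same age on the same days.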